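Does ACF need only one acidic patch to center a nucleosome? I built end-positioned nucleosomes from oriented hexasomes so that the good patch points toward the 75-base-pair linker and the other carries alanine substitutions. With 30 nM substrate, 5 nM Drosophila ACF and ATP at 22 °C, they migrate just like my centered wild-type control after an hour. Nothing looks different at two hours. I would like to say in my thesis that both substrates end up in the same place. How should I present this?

Sample out to about 90 hours, with a parallel reaction at 100 nM ACF, before claiming that. At most one in twelve of your nucleosomes carries an ACF pair at once, so an octamer heading for the far end can linger centrally overnight or longer.

Collect at 1, 4, 17, 48 and 90 hours, adding seconds-to-minutes points for the concentrated reaction, whose band should rise and fall sooner. Carry a no-ATP tube throughout. Timing evidence is only qualitative, so require agreement between widely spaced late lanes and both enzyme levels before calling any position final.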